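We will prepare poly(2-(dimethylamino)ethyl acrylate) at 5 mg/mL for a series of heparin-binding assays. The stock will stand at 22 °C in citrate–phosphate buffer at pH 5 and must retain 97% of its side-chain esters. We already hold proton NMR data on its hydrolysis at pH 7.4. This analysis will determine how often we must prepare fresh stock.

The usual calculation slows hydrolysis tenfold per pH unit, promising 250-fold protection, but this polymer gains only about sixfold initially and twentyfold later. Loss is also fastest at first, so long-term averages mislead. We will therefore measure the released fraction x at pH 5, repeatedly on day one and daily for a week, and fit separate early and late slopes to −ln(1 − x). Our conservative limit will be −ln(0.97), less existing hydrolysis on that scale, divided by the early slope's upper confidence bound. We expect about two days.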